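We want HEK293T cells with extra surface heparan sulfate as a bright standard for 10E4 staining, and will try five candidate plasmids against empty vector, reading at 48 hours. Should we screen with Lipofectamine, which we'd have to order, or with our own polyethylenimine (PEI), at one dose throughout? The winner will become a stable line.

You'll be ranking candidates under a treatment that the final cells won't receive. If that treatment depresses the readout, anything that resists it can pass for an enhancer.

PEI promotes uptake of heparan sulfate proteoglycans, leaving the empty-vector cells depleted. A candidate that slows the loss, as ephrin-B1 probably does, could win your screen and then give a stable line no brighter than its parent.

Equal PEI doses can't cancel a loss that differs between plasmids, so order the Lipofectamine. Include empty vector, a control membrane protein and untreated cells, and harvest together without trypsin. Cationic lipids can engage proteoglycans too, so first confirm that empty vector stains like untreated cells, and try electroporation if it doesn't. Take forward only a candidate that outshines the untreated cells as well as both transfected controls.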